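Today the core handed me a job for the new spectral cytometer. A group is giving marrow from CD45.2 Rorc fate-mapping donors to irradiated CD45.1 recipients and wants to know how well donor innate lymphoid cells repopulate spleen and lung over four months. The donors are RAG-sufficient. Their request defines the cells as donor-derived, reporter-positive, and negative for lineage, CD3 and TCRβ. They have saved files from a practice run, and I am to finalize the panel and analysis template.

This marrow will make αβ T cells as well, and those will carry the same reporter. Some will downregulate CD3 and TCRβ together, and spectral unmixing cannot detect protein that has left the surface. Such cells can fill roughly 40–80% of this kind of gate, inflating counts about twofold to fivefold. I could end up plotting T cell recovery. The essential change is to exclude cells expressing CD5, which stays high when the receptor drops.

1. I will stain CD3, TCRβ and CD5, assigning CD5 its own fluorophore so that I can resolve it outside the lineage mixture.
2. My template will select live singlets, donor CD45-positive cells, lineage-negative cells, CD3-negative and TCRβ-negative cells, and finally reporter-positive cells.
3. Within that population I will display CD5 and retain the negatives, judging the border from a fluorescence-minus-one control and each sample's T cells.
4. I will export the CD5-positive fraction, f, per recipient and organ at every time point. The reported frequency will be the apparent frequency × (1 − f). My rough range has a narrow basis and may not fit chimeras, so it cannot replace this measurement.
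5. Every report will show the CD5 plot. The practice files lack CD5, so I will either stain new samples or name that population by its markers and warn that it may include many T cells.
6. To verify the split, I will have both fractions sorted for Trac and Trdc quantitative PCR, against αβ T cells, γδ T cells and a non-T-cell control. These transcripts can support T cell identity but cannot prove rearrangement. My retained cells should also resemble ILCs from RAG-deficient reporter mice, whose gate should have no CD5-positive population.

Finally, the cleaned gate still includes cells that have stopped expressing RORγt. If the group wants current ILC3s, I must stain for RORγt too.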